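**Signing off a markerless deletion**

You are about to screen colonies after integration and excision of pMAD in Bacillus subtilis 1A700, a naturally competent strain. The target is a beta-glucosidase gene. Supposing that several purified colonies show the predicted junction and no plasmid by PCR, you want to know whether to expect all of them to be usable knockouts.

They may all be usable, but a clone can pass these tests while holding the gene at another site. This has been seen with this plasmid and strain, though only in passing, so there is no established cause or rate.

**Look for the gene itself.** Try PCR first, placing both primers entirely in the deleted segment and avoiding stretches conserved in paralogs. Expect no product from a true knockout. The parent must amplify, water must not, and each candidate must yield a product from an unrelated locus.

**If a band appears, restreak and extract DNA again.** Its disappearance points to a mixed colony or contamination. If it remains, discard that clone.

**If every clone remains positive, sequence the band and then the genome.** Look for cross-priming, a duplication or signs of selection to retain the gene.

Sign off only those colonies that combine a correct junction and plasmid loss with a properly controlled blank in the internal reaction.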